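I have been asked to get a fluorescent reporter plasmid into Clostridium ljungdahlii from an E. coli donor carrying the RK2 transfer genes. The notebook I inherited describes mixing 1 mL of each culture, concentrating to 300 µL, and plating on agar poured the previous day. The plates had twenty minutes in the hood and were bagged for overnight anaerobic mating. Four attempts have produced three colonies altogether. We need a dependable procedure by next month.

Water is my first concern, because wet agar probably lets mating cells drift apart. Twenty minutes in the hood is unlikely to fix that. I will leave plates unsealed and inverted at 37 °C for two days, then make them anaerobic. Only a few recipients per million acquire the plasmid, so I also need about 40 mL of each culture, with recipients at OD600 0.2–0.3. I will spread the combined cells in about 100 µL and let them dry completely, unbagged, over 12–20 anaerobic hours at 37 °C. Evidence for drying is limited, so I will run fresh plates alongside.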